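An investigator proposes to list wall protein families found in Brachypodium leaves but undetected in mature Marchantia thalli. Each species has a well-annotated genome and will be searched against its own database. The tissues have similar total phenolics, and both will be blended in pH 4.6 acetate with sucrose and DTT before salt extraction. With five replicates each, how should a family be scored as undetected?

Model answer: Database bias is the obvious objection, but each plant has its own well-annotated reference. More serious is the assumption that identical handling gives equal opportunity for detection. Tissues undergo different reactions once ruptured, and if one modifies its own proteins, the resulting gaps can recur in every replicate.

Matching phenolic totals offer no assurance. Brachypodium extracts cleanly, while Marchantia browns heavily in acid even with DTT, probably because its walls retain phenolics and its oxidizing enzymes are abundant. Oxidized phenolics can attach to proteins and hide them, lengthening the list of apparently grass-specific families.

No scoring rule is sound until that reaction is limited, and gel filtration afterwards will not remove its products. The Marchantia buffer should contain 10 mM TCEP, a reductant effective at low pH, together with 20 mM DTT and roughly 1% polyvinylpolypyrrolidone, and be readjusted to pH 4.6 before blending. A family can then be reported as undetected in the salt-extractable fraction if it is consistently found in the grass and missing from all five TCEP-protected preparations, each light brown and giving distinct gel bands.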